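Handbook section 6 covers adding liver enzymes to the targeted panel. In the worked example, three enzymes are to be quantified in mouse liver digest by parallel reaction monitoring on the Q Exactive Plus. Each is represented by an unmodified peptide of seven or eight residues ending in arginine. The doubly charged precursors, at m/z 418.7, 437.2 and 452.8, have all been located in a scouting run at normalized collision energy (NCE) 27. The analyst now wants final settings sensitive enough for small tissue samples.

A quick comparison of NCE 24, 27 and 30 would probably name 24 the winner and still miss the best setting by a wide margin. By the conversion CE ≈ NCE × (m/z ÷ 500) × 0.9, NCE 27 corresponds to a direct collision energy (CE) of 20 to 22 here. Such peptides generally yield most signal at 10 to 12, probably because they break so readily that further energy consumes useful fragments.

1. **Make the first injection at direct CE 10.** This is the instrument's minimum and is often the best available value. No later step makes up for leaving it out.
2. Raise CE by 2 in each following injection, stopping once signal clearly falls. Climbing catches the occasional peptide that needs more.
3. Graph individual and total areas for about ten of the most intense fragments, since they can respond differently. A steady decline from 10 is a valid result. Enter it as "maximum at instrument limit," because lower energies cannot be examined.
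4. If NCE is also of interest, acquire a separate NCE series. Converted values may not behave identically, and direct CE usually gives more signal.
5. Inspect the fragments in liver digest, because background ions often overlap the most intense ones. Select an interference-free quantifier and set CE from its own graph. Retain enough qualifier signal to confirm identity by ion ratios.
6. Inject the finished method and the NCE 27 method three times each. Replication separates a real improvement from injection scatter.

Treat 10 to 12 as a guide to where to look, since it has support from only a small set of peptides on a single Q Exactive Plus. It does not apply to triply charged ions and is untested for lysine-terminated peptides, modified peptides and other instruments. Measure a curve for every new target.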